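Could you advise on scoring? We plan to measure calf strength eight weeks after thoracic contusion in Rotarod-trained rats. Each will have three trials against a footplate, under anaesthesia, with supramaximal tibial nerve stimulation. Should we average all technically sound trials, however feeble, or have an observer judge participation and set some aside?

A low score can mislead when it depends on more than the capacity being tested. Fungal mutants that fuse normally, for instance, can look defective in colony counts, probably because the fused cells fail to grow. On the Rotarod, the additional requirement is willingness: injured rats may decline to grip, and scoring them as zero understates recovery. There you would record attempts separately under a rule fixed beforehand.

Refusal can only matter if the animal has a choice, though. Yours will be unconscious, with the stimulator driving the muscle, so feeble contractions cannot reflect reluctance. Take your first option. Average the three trials, keep the low values, and compare groups as usual, without a participation code.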